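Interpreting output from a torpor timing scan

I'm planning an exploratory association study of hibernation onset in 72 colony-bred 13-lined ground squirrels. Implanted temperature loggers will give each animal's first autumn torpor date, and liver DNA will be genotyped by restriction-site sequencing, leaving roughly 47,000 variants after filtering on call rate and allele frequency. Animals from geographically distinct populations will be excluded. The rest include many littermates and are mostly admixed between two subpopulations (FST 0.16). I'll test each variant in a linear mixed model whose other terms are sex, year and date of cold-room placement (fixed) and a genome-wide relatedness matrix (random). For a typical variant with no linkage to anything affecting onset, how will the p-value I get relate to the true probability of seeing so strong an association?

I'm comparing each statistic with a null distribution that assumes the model captures how the animals resemble one another. Could ancestry escape that correction? An FST of 0.16 is substantial, but a matrix built from 47,000 variants captures both the ancestry axis and the sibships well. Serious inflation would need an ancestry effect far beyond what the fitted covariance absorbs, or variants unusually differentiated between the subpopulations. Neither is likely to matter for a typical variant, especially with distinct populations excluded. Shared litter environment also largely follows kinship and is mostly absorbed.

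The tested variant helps build the matrix too, which could overcorrect. But it contributes very little among so many markers, and that cost mainly concerns power at real loci.

Finally, the reference distribution is approximate with 72 animals. A large-sample chi-squared test, or an outlying date in a few carriers, can exaggerate extreme tail significance, so I would use an F test and inspect the top hits.

For a typical unlinked variant, I expect the p-value to approximate the true probability well, with p below 0.01 about 1% of the time and genomic inflation near 1. That is a per-variant probability, so roughly 47 variants should reach 0.001 by chance.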